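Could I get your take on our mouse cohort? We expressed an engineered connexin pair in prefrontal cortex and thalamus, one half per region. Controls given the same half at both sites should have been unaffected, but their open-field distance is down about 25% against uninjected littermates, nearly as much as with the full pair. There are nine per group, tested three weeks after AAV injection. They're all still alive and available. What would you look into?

I'd first suspect surgery or AAV expression burden, since both injected groups share those and uninjected littermates control for neither. For now, you can't attribute the full pair's effect to coupling. In order of likelihood, I'd check these:

- Injection damage or overexpression should show up with NeuN, GFAP and Iba1 staining. If so, try three- to tenfold less virus, infused at about 50 to 100 nL/min.
- The single half may dock with itself or native Cx36, including locally within either region. Look for plaques and coupling in slices, and switch halves or restrict expression if you find them.
- Leaky hemichannels would lower input resistance and depolarise transduced cells. That calls for lower expression or another variant.

Before sacrificing any, check weights and whether cage, sex or testing order tracks the deficit. Retest everyone blind in a new arena at five to six weeks, adding rotarod. Recovery favours a surgical effect, while worsening favours expression. Then take three or four per group for histology, checking spread into motor thalamus and the reticular nucleus, and keep the rest for slices.

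I'd also start vehicle and reporter-only groups now, matching capsid, promoter and dose. A deficit with vehicle implicates surgery, one with reporter alone implicates the vector, and normal activity in both points to the connexin.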